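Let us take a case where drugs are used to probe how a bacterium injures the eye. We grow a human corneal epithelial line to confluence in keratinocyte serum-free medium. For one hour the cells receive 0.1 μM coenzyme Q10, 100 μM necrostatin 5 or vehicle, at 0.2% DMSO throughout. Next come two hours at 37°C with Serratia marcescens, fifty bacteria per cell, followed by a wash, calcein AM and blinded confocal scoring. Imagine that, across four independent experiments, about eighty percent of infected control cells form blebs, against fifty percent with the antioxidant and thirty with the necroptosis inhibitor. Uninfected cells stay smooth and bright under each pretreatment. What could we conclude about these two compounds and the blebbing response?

The comparison rests on infected wells differing only in the compound added. DMSO can scavenge radicals and alter membranes, but it is present at 0.2% in every arm. To explain gaps of thirty and fifty percentage points, this low dose would have to act very differently alongside each drug. Vehicle-treated infected cells bleb strongly and uninfected cells stay smooth, so the solvent neither abolishes nor produces the response.

What does not cancel is any additional activity of the compounds themselves. At 100 μM, necrostatin 5 could affect other host targets or, if still present during infection, the bacteria. This limits the assignment of a mechanism without undoing the observed protection. The bright, smooth uninfected cells also argue against drug toxicity or impaired dye loading distorting the scores.

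Both compounds can therefore be said to reduce Serratia-induced blebbing under these conditions, coenzyme Q10 by about 38% and necrostatin 5 by about 63% relative to vehicle. This is consistent with contributions from oxidative stress and necroptosis-related signalling. Establishing necroptosis itself would require evidence such as protection after RIPK3 or MLKL depletion, and single, very different doses cannot rank the importance of the two processes.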